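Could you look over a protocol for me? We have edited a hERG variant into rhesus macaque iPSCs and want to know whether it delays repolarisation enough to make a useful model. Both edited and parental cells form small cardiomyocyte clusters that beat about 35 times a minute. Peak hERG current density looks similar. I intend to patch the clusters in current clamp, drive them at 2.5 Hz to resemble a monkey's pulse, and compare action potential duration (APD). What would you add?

Above all, make spontaneous APD a full endpoint. If the variant speeds hERG deactivation, less outward current remains late in diastole. Beats then start more depolarised, which probably changes the availability of other channels. A stimulus arrives before that drift develops, so paced APDs can match despite a real effect. Also move your main paced comparison to 1 Hz, because clusters with long APDs are the likeliest to drop out at 2.5 Hz.

1. Prespecify spontaneous and paced APD90, the duration at 90% repolarisation. Correct for two tests, for example by testing each at 0.025.
2. Before stimulating, record one to two minutes of stable beating without holding current.
3. Pace at 1 Hz with 3 ms pipette pulses at 1.2–1.3 times threshold, allowing about a minute for APD to settle. If spontaneous beats intrude, use the slowest rate that controls both lines.
4. Go slower as far as intrinsic beating allows, to a floor of 0.2 Hz. Then try 2, 3 and 4 Hz, reporting each line's captured fraction at every rate.
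5. Average at least ten consecutive stable beats per condition for APD20, APD50, APD90, cycle length, amplitude and maximum upstroke velocity.
6. Measure both the most negative diastolic voltage and the take-off voltage just before the upstroke or stimulus. The first can match while the second differs.

If only spontaneous APD differs, examine cycle length. Rate is an unlikely explanation if the longer-APD line beats at least as fast. Otherwise, compare clusters at overlapping cycle lengths. Test any correction formula against your paced data, since it may overcorrect.

A depolarised take-off, slower upstroke and longer APD20 suggest a diastolic mechanism when pacing removes the take-off difference. Follow up with deactivation kinetics, which can differ at equal current density, and monolayer field potentials near 0.8 Hz.

The mechanism is inferred from limited human-cell evidence, so check the pattern across your own clones and differentiations.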